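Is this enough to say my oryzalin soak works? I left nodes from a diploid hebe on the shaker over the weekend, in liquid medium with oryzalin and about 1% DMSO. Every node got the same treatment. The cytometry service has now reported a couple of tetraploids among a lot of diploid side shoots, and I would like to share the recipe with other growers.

People usually credit every tetraploid to oryzalin, but shaking with solvent can produce a few unaided. How often is poorly known, so check your hebe. Repeat with equal groups, handled identically, with and without oryzalin, keeping DMSO in both. Aim for at least 60 survivors each, and send one shoot per survivor from both groups for cytometry. Subtract the control's tetraploid yield, and credit the drug only if the excess holds up under Fisher's exact test. Meanwhile, keep your tetraploids, but describe their cause as unknown.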